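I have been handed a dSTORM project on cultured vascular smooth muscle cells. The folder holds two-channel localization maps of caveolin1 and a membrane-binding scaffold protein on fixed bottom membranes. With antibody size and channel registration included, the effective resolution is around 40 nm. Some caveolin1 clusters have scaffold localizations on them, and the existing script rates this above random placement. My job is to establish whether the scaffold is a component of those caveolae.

What else would put the scaffold there? Clathrin coats often sit against caveolae, and 40 nm resolution can blend a coat's edge with its neighbor in dSTORM just as in STED. Random placement discards that arrangement, and an evenly spread membrane probe would miss it too. A coat protein and a selective caveolar partner could each reach roughly one cluster in five. I therefore need new samples in which I can see clathrin.

1. I will unroof the cells with a stream of 2% paraformaldehyde and postfix in 4%, clearing away cytosolic and vesicular signal.
2. I will label scaffold, caveolin1, and clathrin heavy chain together, using three separable blinking dyes and beads for registration. This is the essential change.
3. On companion coverslips, I will substitute cavin1 and dynamin2 for the scaffold. They show how a caveolar protein and a clathrin-associated protein score on this instrument.
4. I will mark each caveolin1 cluster positive if scaffold localizations exceed background within about 75 nm of its center. Occupancy is positives divided by all clusters. Clathrin structures get scored too, edges included.
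5. I will recompute occupancy for clusters near and far from clathrin. One caveolar radius plus my resolution puts the starting cutoff at roughly 100 nm from the coat edge. The split is sensible but untested, so I will check whether moving it changes my answer.
6. I will average about 100 aligned caveolae and compare scaffold and caveolin1 radial profiles, then browse single clusters for a subset that the average would wash out.
7. I will accept the scaffold only if it tracks caveolae, persists far from coats, and beats chance and dynamin2.

If it appears only beside clathrin, the assignment stays open until I can correlate with platinum replicas. If it disappears, I still cannot exclude brief or loosely held binding.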